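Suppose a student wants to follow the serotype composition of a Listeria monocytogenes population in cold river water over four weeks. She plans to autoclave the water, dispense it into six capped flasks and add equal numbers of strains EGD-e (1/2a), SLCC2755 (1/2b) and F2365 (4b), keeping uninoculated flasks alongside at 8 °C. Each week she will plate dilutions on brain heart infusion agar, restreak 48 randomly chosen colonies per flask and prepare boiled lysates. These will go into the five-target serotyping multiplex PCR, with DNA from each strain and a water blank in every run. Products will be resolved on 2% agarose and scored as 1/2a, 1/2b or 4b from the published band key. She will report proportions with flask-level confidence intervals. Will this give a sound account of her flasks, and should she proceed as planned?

A cell entering these flasks faces weeks of cold and starvation, followed by a sudden return to rich agar. Some cells may stay alive without forming colonies, and others may attach to the glass. Listeria tolerates cold well and nonselective brain heart infusion favours recovery, so this does not undermine the design, although her proportions will describe the suspended, culturable population. Competition during recovery is a small concern because each colony grows separately, and restreaking protects against mixed templates. Autoclaving and the uninoculated flasks deal adequately with background organisms.

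Starvation might alter surface antigens, but the PCR reads chromosomal genes, which should remain stable over four weeks. What matters is which targets each strain brings to the reaction. In the standard five-target scheme, all three give the prs band at about 370 bp. SLCC2755 should add ORF2819 at about 471 bp, and F2365 should add both that band and ORF2110 at about 597 bp. Those patterns match the key for 1/2b and 4b.

EGD-e is the exception. Although serologically 1/2a, it belongs to a clonal complex dominated by 1/2c strains and carries lmo1118 as well as lmo0737. It should therefore give bands at about 906 and 691 bp alongside prs, which the published key assigns to 1/2c or 3c. Following that key, she risks discarding every EGD-e colony as unassignable or a contaminant, so that 1/2a appears absent and the other proportions are inflated. Her EGD-e control would reveal the mismatch, but it could easily be mistaken for a faulty stock or reaction.

She should proceed with one change, which is to score colonies against the patterns of her three input strains, confirmed before inoculation, counting the lmo1118, lmo0737 and prs pattern as EGD-e and therefore 1/2a. I am very confident about this mismatch, and the three patterns remain distinct, so she need not replace the strain. With that scoring rule, the study should give a sound account of the culturable cells in her flasks.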